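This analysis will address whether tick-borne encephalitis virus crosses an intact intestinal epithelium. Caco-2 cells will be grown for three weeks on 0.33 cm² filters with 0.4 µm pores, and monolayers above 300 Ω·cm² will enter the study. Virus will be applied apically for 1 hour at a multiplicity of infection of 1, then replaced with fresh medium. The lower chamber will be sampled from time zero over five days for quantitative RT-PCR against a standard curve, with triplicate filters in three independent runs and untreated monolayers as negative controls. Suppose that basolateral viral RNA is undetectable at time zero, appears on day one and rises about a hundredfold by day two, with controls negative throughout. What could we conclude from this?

During its hour on the cells, some virus binds and is endocytosed, and most of the rest leaves with the medium. Infected cells then spend many hours copying RNA and assembling particles before releasing them. Nothing at time zero, followed by a hundredfold rise between days one and two, fits that cycle. Leftover inoculum seeping through would accumulate far more gradually.

Could dying cells leave holes through which apical progeny leak? Your resistance threshold only describes the starting monolayer. However, flaviviruses exit by secretion without needing to burst the cell, and mature Caco-2 cells close around occasional dying neighbours. Leakage would need sustained gaps within 48 hours, which is unlikely at this dose and more plausible by days four or five. Reading resistance at each sampling would document this cheaply.

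The likeliest conclusion is that the virus infects Caco-2 cells from the apical side, replicates and releases progeny basolaterally, crossing a barrier that is probably still intact over the first two days. This does not demonstrate transcytosis of the original particles, and calling the basolateral RNA infectious virus would require a titration.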